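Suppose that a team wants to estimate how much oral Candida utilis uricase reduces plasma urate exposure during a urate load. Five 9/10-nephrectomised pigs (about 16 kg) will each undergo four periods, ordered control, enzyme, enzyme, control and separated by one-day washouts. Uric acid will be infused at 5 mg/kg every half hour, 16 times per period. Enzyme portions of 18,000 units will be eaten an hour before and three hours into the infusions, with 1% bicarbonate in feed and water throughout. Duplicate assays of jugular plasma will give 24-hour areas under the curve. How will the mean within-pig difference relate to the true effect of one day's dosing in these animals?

The mean within-pig difference should estimate the effect of one day's dosing directly. Each pig is its own control, and the control, enzyme, enzyme, control order cancels any steady drift in renal function or growth.

Carryover could undo this if urate or active enzyme survived into the next period. However, infusions end at about eight hours, leaving roughly 40 hours before the next load. Pigs retain their own hepatic uricase, so even with little kidney tissue they should clear the excess well within that time. The oral enzyme is a large protein that acts in the gut without appreciable absorption, and its last portion precedes the next load by roughly 45 hours, ample time for digestion and transit to remove its activity. Any remnant would slightly lower the final control area and shrink the apparent benefit.

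The straightforward reading holds. The difference in 24-hour areas should be an essentially unbiased estimate of the true reduction in these animals, with the limited precision that five pigs allow.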